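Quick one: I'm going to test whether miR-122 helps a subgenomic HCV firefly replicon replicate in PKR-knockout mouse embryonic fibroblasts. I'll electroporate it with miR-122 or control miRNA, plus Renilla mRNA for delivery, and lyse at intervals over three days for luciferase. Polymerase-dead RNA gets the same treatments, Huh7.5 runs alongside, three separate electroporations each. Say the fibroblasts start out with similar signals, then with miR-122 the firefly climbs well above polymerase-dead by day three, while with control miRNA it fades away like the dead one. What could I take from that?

Early firefly signal comes from translation of the electroporated RNA, whereas a later rise above the polymerase-dead control normally requires new RNA synthesis.

The main alternative is that miR-122 merely stabilises the input RNA or improves its translation, both of which it can do by binding the HCV 5′ end. However, the polymerase-dead RNA has the same binding sites and receives the same miR-122, so it gains the same benefit. Protection alone would slow the decay of both RNAs, and would not make only the polymerase-competent one climb over three days.

Unequal delivery is also an unconvincing explanation. It would have to favour the same condition across three electroporations while escaping both Renilla and the similar starting signals, and it would shift a curve without reversing its direction. Renilla is useful only at early times because its mRNA decays, so normalisation should use the early value. The firefly rise should be evident in the raw counts.

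The supported reading is that supplying miR-122 enables detectable, polymerase-dependent replication of this subgenomic replicon in PKR-knockout mouse fibroblasts. These cells therefore have the other host factors needed for at least some RNA replication, and miR-122 is limiting under these conditions. Fading with control miRNA means that any replication is below detection, while Huh7.5 provides the positive control for the RNA. The experiment does not separate miR-122's effects on stability, translation and RNA synthesis, show that PKR loss is necessary without a matched wild-type comparison, or address entry and particle production.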